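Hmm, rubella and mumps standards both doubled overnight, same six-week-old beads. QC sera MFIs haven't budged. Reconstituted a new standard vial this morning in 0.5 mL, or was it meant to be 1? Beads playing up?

Your beads look fine, and my bet is that the vial was meant to take 1 mL. Using 0.5 mL would make both standards twice as concentrated, whereas a change in the beads, detection or reader would have moved the QC sera too.

Check the volume on the insert or in your record of the last vial. If it says 1 mL, dilute a measured portion of what's left with an equal volume of the reconstitution liquid. Don't just add another 0.5 mL, since you've already taken some out. Relabel any aliquots you've frozen, too.

If 0.5 mL was right, see whether this is a new lot with higher assigned values, and enter those if so. Otherwise, suspect a slip in the first dilution, which would carry through the whole series. To settle it, run fresh curves from the new vial as it stands and diluted twofold, alongside the old standard if you have any. If the twofold curve matches your usual one, the stock is double strength. If the unadjusted one matches, it was this morning's dilution. If it's still unclear, reconstitute another vial exactly as directed.

Hold today's results for now, because a double-strength curve makes samples and QCs calculate at about half their true concentration, which could turn weak positives negative. Once you've confirmed the volume error, you can refit with the standard concentrations doubled, provided the top points aren't saturated, the QCs return to range and your procedures allow it. Otherwise, rerun the plate.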